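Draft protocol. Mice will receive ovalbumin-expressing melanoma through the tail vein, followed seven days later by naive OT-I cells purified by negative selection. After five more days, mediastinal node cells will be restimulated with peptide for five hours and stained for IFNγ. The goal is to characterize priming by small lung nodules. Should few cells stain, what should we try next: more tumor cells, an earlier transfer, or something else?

Comments. Both named fallbacks adjust conditions until a signal appears, without locating the failure. Doing that can replace the phenomenon under study with one created by the procedure. An earlier transfer would expose T cells to the aftermath of injection, and success could be misread as good priming by nodules. More tumor assumes an antigen shortage that hasn't been shown.

Low IFNγ may be the true result. Small established nodules can activate CD8 cells without completing their differentiation, with no need for nodal invasion or continued growth. Day 1 transfers probably succeed through an injection artifact. Experience varies between labs, so check as follows.

1. Repeat at the same tumor dose, adding unchallenged recipients and a day 1 positive control.
2. Stain for CD69 24 hours after transfer, and assess dye dilution and IFNγ in parallel mice at five days.
3. Test nodes for a tumor transcript at transfer and harvest.
4. Pursue antigen shortage only if CD69 stays at baseline. If cells activate and divide, exclude alternative cytokines before reporting incomplete differentiation.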